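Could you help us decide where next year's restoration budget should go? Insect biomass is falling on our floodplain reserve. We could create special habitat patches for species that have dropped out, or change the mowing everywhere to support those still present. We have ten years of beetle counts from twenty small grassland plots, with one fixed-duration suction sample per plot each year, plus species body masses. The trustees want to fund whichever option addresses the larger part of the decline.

Your choice depends on how much apparent species loss would occur with no change at all. Raw comparisons count missed beetles as lost, which could unfairly favour the patches. Subtracting a shuffle of pooled years is also misleading, since fixed yearly totals carry real decline into the correction. I would proceed as follows.

1. Make two halves of every sample. With N beetles, take k from a Poisson distribution of mean N/2, trying again if a half would be empty. Deal k randomly chosen beetles into A and the others into B.

2. Compare the halves in both orders. Count biomass in species exclusive to the first as negative loss, biomass in those exclusive to the second as gain, and the leftover difference as change in persisting species. This is your reference at zero elapsed years.

3. Keep the same halves for comparisons through time, matching A to A and B to B, so that noise is comparable. Give the trustees figures per half-sample.

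4. Pair each of years one to five with every later year, keeping gaps that occur at least twice. Try different starting windows too.

5. Model each component against gap length, including zero, with random effects for plot and each of the two years. Apply sign(x)√|x| if residuals are heavy-tailed.

6. Repeat the fit on 1,000 random subsets that never reuse a plot-year. Summarise with the median and central 95% of estimates.

7. See whether the conclusion survives removing the zero-year points, and removing species found in under 10% or 30% of plots. Track those points and coverage, roughly 1 − singletons/N, across years, because noise shifts as catches shrink.

If losses increasingly outrun gains and dominate the decline, investigate the patches. If persisting species dominate, the mowing option targets the larger part. Neither result proves that the management will work, and unrecorded beetles may merely be scarce. Halving cannot capture weather effects and is only lightly validated, so collect some duplicate samples to check whether clumping adds noise.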